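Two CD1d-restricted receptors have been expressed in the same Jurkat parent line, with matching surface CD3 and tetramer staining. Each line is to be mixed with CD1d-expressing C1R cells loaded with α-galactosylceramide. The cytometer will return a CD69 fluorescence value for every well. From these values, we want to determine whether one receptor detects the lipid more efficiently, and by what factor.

Start from the fact that CD69 accumulates and levels off. A simple illustrative model for the background-subtracted signal is

C(t) = P × [1 − exp(−kt)],

where P is the plateau and k depends on receptor and dose.

When kt is small, C is approximately Pkt. For lines sharing a plateau, C₁/C₂ then approximates k₁/k₂, so fluorescence reflects signalling efficiency. When kt is large for both, the exponentials vanish and C₁/C₂ approaches 1, whatever the rates. An overnight reading can therefore erase a difference that the same dose reveals earlier.

It follows that we should stop the cocultures during the rise, at about 4 hours. Anti-CD3 controls also saturate, so they must stop then too, and should agree between lines.

Because k need not be proportional to dose, the sensitivity factor requires a titration. Find the doses giving equal early CD69, then calculate

gap = dose for the weaker receptor ÷ dose for the stronger receptor.

The model cannot supply the best hour, and experimental support for four is narrow. Sample at 2, 4, 6 and 20 hours to locate the stronger line's rising phase.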